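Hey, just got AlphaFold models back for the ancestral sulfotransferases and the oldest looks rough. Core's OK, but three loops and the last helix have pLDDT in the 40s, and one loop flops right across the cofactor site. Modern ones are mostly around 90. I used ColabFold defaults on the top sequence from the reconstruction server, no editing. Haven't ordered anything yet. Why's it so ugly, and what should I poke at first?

My best bet is that the ancestor contains residues it never had. Many reconstruction programs assign an amino acid to every alignment column, even insertions found in just one or two sequences. The result is overlong loops and tails that AlphaFold can't place.

Start by comparing its length with the modern proteins, then line up pLDDT, posterior probability and gap fraction along the alignment. That should separate these causes, likeliest first:

1. If the bad regions are unusually long and sit in mostly gapped columns, you have spurious insertions. Reconstruct gaps explicitly with FastML or GRASP, or by presence/absence parsimony, and remove residues absent at that node. Dropping columns with over 50% gaps is a quick test, but use the tree for the final design. If the loops stay long, realign as in the next step, since splitting equivalent residues across separate columns can inflate an ancestor even when gaps are reconstructed.
2. If lengths are normal but posteriors are low, suspect misalignment or weak signal. Remove fragments and bad gene models, which often spoil the termini, realign with MAFFT L-INS-i or structural guidance, and reconstruct. Fold five to ten posterior samples too, to see whether the problem persists.
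3. If lengths and posteriors both look fine, check ColabFold's coverage plot. Where coverage is thin, supply a deeper family alignment, then try 12 recycles and several seeds.
4. If the same loops score lower in modern proteins or are missing from crystal structures, they may really be mobile. Cytosolic sulfotransferases have three flexible loops around the active site, including a cap that orders on nucleotide binding. Try a prediction with PAP or PAPS in Boltz or Chai-1, and keep those loops.

Don't read much into the blocked cofactor site, since a loop's position means little at pLDDT in the 40s. Check instead that the PAPS-binding motifs and catalytic histidine are intact.

I'd hold the order until you've checked the gaps and refolded. If it still looks rough despite sensible lengths and intact motifs, order two or three loop variants plus a younger ancestor, and let solubility and activity decide.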